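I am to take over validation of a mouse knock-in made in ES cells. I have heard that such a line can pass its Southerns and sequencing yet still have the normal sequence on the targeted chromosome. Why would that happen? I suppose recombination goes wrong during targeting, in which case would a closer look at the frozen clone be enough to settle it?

I need to separate the structure from its history. The structure is known: a tandem duplication can place normal and mutant copies side by side. It can span some 60 kb, so the much shorter diagnostic fragments look correct. A mixed peak tells me nothing more, because a heterozygote has normal sequence regardless. Such an allele can make both proteins.

Unequal crossing over at targeting is the likely origin, but the duplication could also come earlier or later. The frozen clone therefore cannot clear the mice, and I will test the final line.

My first choice is an animal with no other source of normal sequence, either a known homozygote or a carrier opposite a null that cannot amplify. I will sequence across the mutation with primers that accept both versions. If I see only mutant sequence, the question is closed.

I must not define homozygotes by loss of the normal band, since a retained copy would keep it. If they seem to be missing, I will measure dosage before calling the allele lethal.

With only heterozygotes, I will run quantitative or digital PCR for the exon, detecting both versions, against a reference on another autosome. My count is 2 × (target/reference in the carrier) ÷ (target/reference in wild type). Two copies at 1:1 normal to mutant means clean, while three at 2:1 means a retained copy. On equally loaded Southerns, the normal band should be half the wild-type strength in the first case and full strength in the second.

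Anything abnormal gets repeated on fresh DNA. Keeping such an allele would mean characterizing it, for instance by genome sequencing of a homozygote, pulsed-field mapping, cDNA sequencing and targeted mass spectrometry, and looking for other duplicated genes, even intronic ones. So I will approve the line if it tests clean, and request another clone if the abnormality repeats.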